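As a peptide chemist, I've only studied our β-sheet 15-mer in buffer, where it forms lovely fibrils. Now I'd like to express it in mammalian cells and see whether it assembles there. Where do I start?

Start by fusing the peptide to a fluorescent protein and transfecting it transiently, since a bare 15-mer would probably be degraded and would be invisible anyway.

1. Order codon-optimized CMV plasmids with the peptide at either end of mEGFP, separated by a flexible linker of about 15 residues. Short β-sheet tags can assemble poorly at the extreme C-terminus. Yours may not, so order that version with and without a trailing HA tag. Monomeric GFP matters because dimerizing tags can promote clustering.
2. Include mEGFP alone and a proline-substituted variant that fails to assemble in buffer.
3. Borrow a colleague's culture hood and some U2OS cells, which are flat and image well. HEK293T is better for very high expression. Use a lipid reagent and about 200 ng DNA per well in eight-well glass chambers.
4. Image live at 24 and 48 hours. Look for puncta or filaments absent from equally bright control cells, since assembly depends on concentration. Monomeric fusions can form clusters too small to see, so also measure fluorescence anisotropy in a plate reader. Energy transfer between clustered GFPs lowers it relative to the controls.
5. Photobleach any structures. Little recovery over several minutes suggests a solid assembly, although amorphous aggregates behave similarly. A red amyloid dye such as Amytracker adds evidence, and correlative electron microscopy can reveal actual fibrils.

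If everything stays diffuse but anisotropy falls, the peptide is probably assembling, and switching to tetrameric Azami-Green may cross-link the clusters into visible puncta. If anisotropy is unchanged too, check by western blot that the fusion is intact, then try tandem peptide repeats, or replace the bulky GFP with an HA tag after the peptide and immunostain.

While the plasmids are being made, test assembly at pH 7.2 in 150 mM KCl at 37 °C with both termini capped, which better mimics the fusion in cytoplasm.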